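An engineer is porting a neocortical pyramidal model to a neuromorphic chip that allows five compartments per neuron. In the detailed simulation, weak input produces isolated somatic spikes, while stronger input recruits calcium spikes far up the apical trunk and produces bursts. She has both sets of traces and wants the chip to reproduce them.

The telling detail is that the calcium spikes begin far from the soma.

**Why might ordinary branch merging fail?**

It brings the two spike generators closer together. That can eliminate this cell's bursts, although in a Purkinje model the casualty is tonic firing. Loading the dendrite with more membrane leaves the distance unrepaired.

**How should she allocate the compartments?**

She should connect the original soma, one long, slender link carrying dendritic channels, and three merged cylinders in series. Each merged cylinder takes radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ from its branches. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities are multiplied by detailed dendritic area over simplified dendritic area.

**If bursts are still missing, must the link be longer?**

No, because excessive length also removes them. She should scan both directions at the axial resistivity she implements, rescaling for area each time, until isolated spikes and bursts both match. The remedy is demonstrated only for one Purkinje model, so she should also compare dendritic traces and synaptic responses.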